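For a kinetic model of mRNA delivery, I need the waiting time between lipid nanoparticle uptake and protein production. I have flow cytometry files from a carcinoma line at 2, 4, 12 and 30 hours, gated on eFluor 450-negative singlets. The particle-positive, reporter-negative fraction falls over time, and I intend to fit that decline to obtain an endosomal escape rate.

Nanoparticle-damaged cells retain particles, barely express and can pass your viability gate. Let d be their fraction of singlets, identified by low forward scatter and propidium iodide/Annexin V staining. Your dye removes a fraction e of singlets, leaving d − e damaged among 1 − e retained, so contamination is (d − e)/(1 − e). Here e may be only about d/2, though evidence is limited to HeLa. Losing these cells then imitates escape. At every time, back-gate non-expressers onto scatter, check both stains, record absolute counts and fit only healthy cells.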